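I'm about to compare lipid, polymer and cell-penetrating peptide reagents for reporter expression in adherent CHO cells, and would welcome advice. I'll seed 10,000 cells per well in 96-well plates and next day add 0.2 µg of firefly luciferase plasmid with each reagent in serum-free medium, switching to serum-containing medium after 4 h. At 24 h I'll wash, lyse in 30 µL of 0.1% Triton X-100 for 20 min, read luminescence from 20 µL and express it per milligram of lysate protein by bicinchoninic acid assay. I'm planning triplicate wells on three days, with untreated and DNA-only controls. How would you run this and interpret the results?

Luciferase per milligram of protein was worked out for adherent mammalian monolayers. It relies on cells staying attached through a wash, lysing in mild detergent and supplying most of the measured protein. Adherent CHO cells fit that description well.

I did consider whether a toxic reagent could look better by shrinking the denominator. However, detached cells take their luciferase away along with their protein, so the ratio still describes the cells that remain. Even if only non-expressing cells were lost, losing 30% would inflate it about 1.4-fold, whereas these reagent classes often differ tenfold or more. It would matter mainly for close rankings or severe toxicity, which your protein readings will reveal.

The other question is whether there is enough protein to measure. Roughly 20,000–40,000 cells should give 3–6 µg, or 100–200 µg/mL, which is within the bicinchoninic acid assay's range, although you have under 10 µL left to use. Your Triton concentration is compatible. Peptides and some polymers also give colour, but washing should remove most of them, and cell-free wells treated with complexes will provide a rough check.

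I would run it as planned. Use each reagent at its recommended ratio to DNA, ideally with one ratio on either side. Wash gently to remove serum, make up the Triton in buffer, and read luminescence in white plates at a fixed time after adding substrate. Measure protein in about 5 µL of lysate using a small-volume format, with low-range standards in the same buffer. Report background-subtracted light per milligram alongside light per well and protein relative to untreated cells, treating the three days as your replicates. A high value with preserved protein identifies a good reagent, while a high value with much less protein means expression at the cost of toxicity. The ranking will reflect total expression at 24 hours, rather than the percentage of cells transfected.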